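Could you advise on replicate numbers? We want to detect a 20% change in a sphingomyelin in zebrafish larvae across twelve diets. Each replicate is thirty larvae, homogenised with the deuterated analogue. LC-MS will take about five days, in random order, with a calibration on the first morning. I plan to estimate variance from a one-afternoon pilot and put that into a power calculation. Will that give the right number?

That calculation assumes that your measuring scale will be as steady over five days as over an afternoon. A value expressed against a reference inherits every shift in that reference's behaviour. Enzymologists get caught when they quote the drug dose giving half-maximal DNA breakage: a resistant enzyme can look normal because the maximum itself has shrunk.

Your scale is the lipid's response relative to its deuterated partner. If that moves during the week, random ordering will spread the error across diets as noise that the pilot never saw. You would choose too few replicates and might dismiss an effective diet. I can only suspect this for larval extracts, but sphingolipid calibration slopes are known to drift despite exact labelled standards, for reasons still unclear.

Settle the calibration before the sample size. Put a full series and about six pooled larval controls on each plate, and quantify against the acceptable curve nearest in time. Spread the pilot over several days, plot slopes and controls against injection time, and compare the controls' coefficient of variation under single-curve and nearest-curve calibration. If drift matters, the latter should be smaller. Then calculate replicate numbers from the variance among independent larval samples, calibrated plate by plate just as the main run will be.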